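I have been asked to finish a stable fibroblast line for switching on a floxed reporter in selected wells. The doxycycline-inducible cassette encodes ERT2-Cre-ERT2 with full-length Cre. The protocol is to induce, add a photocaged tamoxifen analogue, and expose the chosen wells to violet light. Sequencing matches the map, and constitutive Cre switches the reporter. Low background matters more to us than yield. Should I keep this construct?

Seeing Cre held at both ends in a light experiment makes me check how it gets released. Flanking is a concern when each ERT2 is attached through photocleavable PhoCl. Stable, inducible cells can then photoconvert without recombining, possibly because both sites must separate on the same molecule. For that system I would use full-length Cre-PhoCl-ERT2-ERT2, which needs only one cut.

Our protein has no PhoCl, though. Light uncages a ligand, the ligand binds ERT2, and the fusion enters the nucleus intact. Incomplete protein cleavage cannot limit a switch that involves no protein cleavage, and our Cre is not truncated either. An ERT2 at each end is an established way to keep ligand-controlled Cre quiet, which suits our priority.

I will keep the construct and do the ordinary titration of doxycycline, caged ligand and exposure. Free 4-hydroxytamoxifen will be my positive control, while induced wells kept dark with and without caged ligand will show background. Then I will choose settings by reporter switching and expand the line.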